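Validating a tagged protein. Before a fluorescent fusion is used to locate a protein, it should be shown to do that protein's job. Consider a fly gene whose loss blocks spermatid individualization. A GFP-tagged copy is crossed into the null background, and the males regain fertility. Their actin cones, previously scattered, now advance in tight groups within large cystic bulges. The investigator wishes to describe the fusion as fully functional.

These observations establish some rescue, but they cannot show that it is complete. A male can breed on the output of half his cysts while the remainder fail entirely, and orderly cones may pass along spermatids without wrapping them. Evidence for such well-hidden failure is limited, so its presence must be checked line by line.

Full rescue is tested by transmission electron microscopy. Cross-section testes from several rescued and matched wild-type males at two to four days of age. Because immature spermatids are normally connected, restrict scoring to central cysts whose mitochondrial derivatives have differentiated and whose major derivative is electron-dense. The wild type reveals how often this rule lets unfinished cysts through.

Each cyst then receives two scores. The first asks whether each of its 64 axonemes lies, with its mitochondrial derivatives, inside a separate membrane. The second asks whether cytoplasm was removed, since a wrapped spermatid may still carry large fingers of it. Rescue of individualization counts as complete only when both per-male defect fractions fall within a previously chosen margin of wild type.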